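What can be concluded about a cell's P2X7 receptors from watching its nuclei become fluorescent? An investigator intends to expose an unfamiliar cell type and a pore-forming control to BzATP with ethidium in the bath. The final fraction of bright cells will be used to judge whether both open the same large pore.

A cell scores positive once its accumulated dye crosses a detection threshold. For a simplified, steady influx J beginning after a delay d, it reaches threshold Q at time t = d + Q/J.

An endpoint count at time T records only whether t is less than T. Early and late cells therefore score alike, and recovering the difference requires timing the uptake. Moreover, J and Q depend on the dye. Crossing the threshold with ethidium does not imply crossing it with the larger TO-PRO-3, which a canonical pore should also admit. Both hidden differences occur in HCLE corneal monolayers, which approach the fibroblast ethidium count with later onset and no detectable TO-PRO-3.

The design follows. Image each dye separately and continuously in both cell types for 20 minutes after 100 µM BzATP, recording onset and positive fraction among attached cells. Include vehicle and selective antagonist wells, and require blockable uptake of both dyes in both cell types to support the pore.

Finally, zero influx and very small influx both leave a cell below threshold. So when only ethidium appears, report that finding and withhold judgment on whether the pore exists.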